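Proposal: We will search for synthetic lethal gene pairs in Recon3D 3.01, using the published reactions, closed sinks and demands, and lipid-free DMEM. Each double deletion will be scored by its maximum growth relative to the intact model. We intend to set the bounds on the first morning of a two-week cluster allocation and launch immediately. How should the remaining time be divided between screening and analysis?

Review: Alternative optimal flux patterns won't matter, because the score uses only the maximum growth value. The timetable does, however, assume that a model will still work once its free inputs are removed. Such inputs can stand in for absent biosynthesis, and every job built on that baseline then inherits the same failure.

Here, closing the triglyceride sink removes the source of Rtotal, Rtotal2 and Rtotal3. Biomass phospholipids require these generic acyl groups, and version 3.01 cannot synthesise them. Every score would be zero divided by zero. Hurriedly reopening the sink would provide fictitious fat and could hide lethal pairs.

Schedule a repair before the allocation begins. In the cytosol, reversibly combine stearoyl-, palmitoyl-, oleoyl- and octadecadienoyl-CoA, one of each, into four Rtotal-CoA, and let this interconvert with Rtotal2-CoA and Rtotal3-CoA. Allow time to test each donor with a temporary demand, noting that linoleate cannot be made by human cells. Require growth on the medium and no ATP or carbon production with uptake closed. Then time a small batch on the repaired model, and divide the fortnight accordingly.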